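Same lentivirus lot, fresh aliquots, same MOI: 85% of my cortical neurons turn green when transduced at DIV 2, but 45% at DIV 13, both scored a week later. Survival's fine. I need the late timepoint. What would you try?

I'd try hyaluronidase, since maturing neurons build a hyaluronan-rich matrix that appears to keep virus out.

1. Add fresh bovine testicular hyaluronidase with the virus at 0, 10 and 30 U/mL for at least 48 hours. Higher doses can kill neurons. It helps less with age and may alter synapses, so check survival and your readout. Skip it if you need intact perineuronal nets.
2. Compare your current virus dose with two and four times as much, checking survival, since extra glia lower the effective MOI.
3. Without enzyme, infect overnight in half the usual volume, then replace it with saved conditioned medium. Skip polybrene, which is hard on neurons.
4. Score GFP among NeuN-positive cells, using anti-GFP to catch dim expression. If glia are abundant, add 1 to 2 µM AraC around DIV 3 to 4 next time.

If that plateaus, AAV1 or AAV9 with a synapsin promoter works well in mature neurons, provided your cassette fits within 4.7 kb. If only expression needs to start late, infect at DIV 2 with a Tet-on vector and add doxycycline at DIV 13.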